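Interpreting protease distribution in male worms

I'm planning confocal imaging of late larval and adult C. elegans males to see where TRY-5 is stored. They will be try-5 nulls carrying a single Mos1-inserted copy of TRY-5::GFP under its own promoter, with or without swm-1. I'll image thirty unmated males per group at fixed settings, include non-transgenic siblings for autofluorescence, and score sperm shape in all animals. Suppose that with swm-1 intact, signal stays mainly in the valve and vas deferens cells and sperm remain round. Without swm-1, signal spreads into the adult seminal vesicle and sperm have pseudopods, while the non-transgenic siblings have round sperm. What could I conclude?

A GFP fusion is only a useful guide if the protein tolerates the tag, and a secreted protease gives you reason to check, since it must fold, pass through the secretory pathway and be activated. Your design contains that check. The swm-1; try-5 siblings without the transgene have round sperm, whereas those carrying it have pseudopods. The fusion is their only source of TRY-5, so it must supply active protease where it can trigger activation. Round sperm in transgenic males with swm-1 intact show that this activity is still restrained normally. The tag could reduce activity somewhat, but a grossly misfolded or misdirected protein would not give this pattern, and a single copy under its own promoter makes overexpression unlikely.

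Fluorescence also relies on GFP remaining attached and bright, which is less assured in secretory compartments than in the cytosol. Acidic granules can dim it, and proteolysis could release it from TRY-5. To overturn your reading, however, free GFP would have to account for the seminal vesicle signal while the protease stayed elsewhere. That is unlikely when sperm in that same compartment activate in a transgene-dependent way. These effects mainly mean that brightness is not a measure of active enzyme, and that small pools could go unseen.

You could conclude that TRY-5::GFP is functional and is stored mainly in the valve and vas deferens cells, apart from the sperm, and that native TRY-5 very probably behaves likewise. SWM-1 is needed to prevent its accumulation in the adult seminal vesicle, and the premature sperm activation in swm-1 males requires TRY-5. The images would not establish that SWM-1 inhibits TRY-5 directly, that TRY-5 cleaves a sperm protein itself, or whether the spread precedes activation or partly follows from it.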